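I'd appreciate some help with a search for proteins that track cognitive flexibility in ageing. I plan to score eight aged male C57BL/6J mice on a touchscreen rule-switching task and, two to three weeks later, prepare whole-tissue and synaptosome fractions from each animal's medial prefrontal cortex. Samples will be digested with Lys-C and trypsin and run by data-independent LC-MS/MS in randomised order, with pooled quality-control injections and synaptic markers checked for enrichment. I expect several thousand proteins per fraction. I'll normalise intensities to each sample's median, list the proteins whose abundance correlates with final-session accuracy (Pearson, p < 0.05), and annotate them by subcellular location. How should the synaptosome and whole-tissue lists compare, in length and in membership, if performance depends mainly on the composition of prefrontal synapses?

Let's first work out what we get if no protein tracks performance. With eight mice, p < 0.05 corresponds to a correlation beyond about ±0.71. If we measure 4,000 proteins, we expect about 200 hits in each fraction by chance alone.

Now we add the biology. Suppose, generously, that 100 synaptic proteins have a true correlation of 0.7 with accuracy. We have roughly even odds of detecting each, so the synaptosome list gains about 50 real hits and reaches around 245. Whole cortex contains those same synapses, and many synaptic proteins reside mostly there, so it retains some signal. If it yields 20 real hits, its list reaches around 215. These are illustrative figures, but we would need several hundred strongly correlated proteins for real hits to dominate.

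Could we still read something into that difference in length? Proteins vary together, so one chance alignment between accuracy and synaptosome purity or myelin content can move a list by a hundred or more. That easily swamps our difference of 30.

For membership, two independent chance lists drawn from the same 4,000 proteins would share about ten. Shared animals and real signal will raise that, but most hits will still differ. The synaptosome hits will also look synaptic simply because we enriched for synaptic proteins, creating a persuasive impression of compartment-specific biology.

So we should expect lists of broadly similar length, a couple of hundred each, with little overlap and mostly chance members, even if synaptic composition really drives performance. To test that idea, we should shuffle accuracy scores among mice, keeping each animal's fractions paired, and compare the observed counts with that distribution. We should also control the false discovery rate and test a few prespecified synaptic protein sets against each fraction's own detected background. Reliable individual proteins will probably require several dozen mice.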